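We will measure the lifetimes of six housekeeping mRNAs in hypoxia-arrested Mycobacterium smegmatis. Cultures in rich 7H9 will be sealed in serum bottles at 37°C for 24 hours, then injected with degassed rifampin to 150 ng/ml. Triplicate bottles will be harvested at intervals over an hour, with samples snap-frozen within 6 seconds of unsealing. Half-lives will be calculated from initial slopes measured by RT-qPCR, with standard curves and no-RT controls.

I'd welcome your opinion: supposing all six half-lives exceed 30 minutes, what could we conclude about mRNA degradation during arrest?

Let's start with what a rifampin chase relies on. It was developed in growing, drug-sensitive bacteria, with enough drug to stop transcription initiation almost immediately. Only then does the slope measure decay alone.

Do our cells meet that condition? We might worry that arrest reduces drug uptake, but rifampin binds RNA polymerase whether or not cells divide, and a large excess should overcome a modest permeability change. However, we have no excess. M. smegmatis is naturally rather resistant, with a poorly permeable envelope and an enzyme, Arr, that inactivates rifampin. Inhibiting its growth takes roughly several to tens of micrograms per millilitre, and chases typically use 100 to 200 µg/ml. Our 150 ng/ml is about a thousandth of that, so most transcription should continue. Synthesis would replace whatever decays, giving flat curves even for transcripts that last only minutes. Neither fast freezing nor our PCR controls would expose this.

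So we could conclude essentially nothing about degradation, even though stabilization during arrest is plausible. We should check whether the unit is a typo, use about 150 µg/ml, and confirm shutoff in hypoxic bottles, for example by labelled uracil incorporation with and without drug. An aerated comparison would then show whether arrest lengthens the half-lives.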